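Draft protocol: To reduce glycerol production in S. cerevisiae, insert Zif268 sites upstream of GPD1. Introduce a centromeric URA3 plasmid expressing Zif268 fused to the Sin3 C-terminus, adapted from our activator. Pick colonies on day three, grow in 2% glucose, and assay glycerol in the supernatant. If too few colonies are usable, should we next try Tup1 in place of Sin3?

Comments: Both attempts rely on the same short recognition sequence. When a targeting module has many accidental binding sites, exchanging one silencer for another leaves the same bystander genes exposed.

Zif268's nine-base site should occur about 90 times in yeast, and repression of essential neighbours probably stalls growth. Two failed rounds could persuade you, wrongly, that cells can't tolerate reduced GPD1.

Either corepressor on Zif268 can leave colonies unpickable beyond a week, even though the activator is tolerated. Both allow normal growth on TetR, where Tup1 represses much better. Preferably make this your first attempt:

1. Assemble TetR, an SV40 nuclear localisation linker and Tup1 behind the HAC1 promoter.
2. Insert four tet operators into the GPD1 promoter.
3. Confirm growth and reduced GPD1 transcript in the final strain.
4. Compare glycerol with the operator-bearing strain without repressor.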